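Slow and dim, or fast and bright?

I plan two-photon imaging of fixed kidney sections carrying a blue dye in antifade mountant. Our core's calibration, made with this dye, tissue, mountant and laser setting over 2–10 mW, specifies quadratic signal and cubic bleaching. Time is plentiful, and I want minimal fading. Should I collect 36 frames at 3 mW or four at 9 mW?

Best answer:

You are relying on a ready-made rule, so ask where it came from. Rules mislead when their source differs from your sample, as when a genus-wide antibiotic disc cutoff passes resistant isolates of one staphylococcus, probably because its clear zones run large. Cubic bleaching likewise overstates the cost of power for fixed DAPI near 590 nm, whose exponent appears to be 2 at most.

Your calibration, though, covers your own preparation and both powers, so nothing is being transferred. Both options collect equal photons. At 9 mW, bleaching runs 27 times faster for one ninth as many frames, tripling the dose. Take the 36 frames at 3 mW.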